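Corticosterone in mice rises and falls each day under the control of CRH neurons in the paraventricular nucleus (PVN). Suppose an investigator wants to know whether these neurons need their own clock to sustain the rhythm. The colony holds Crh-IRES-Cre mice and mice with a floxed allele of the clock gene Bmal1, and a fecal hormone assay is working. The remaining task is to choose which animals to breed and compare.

The knockouts should be Crh(Cre/Cre); Bmal1(fl/fl). Convention keeps Cre heterozygous, but here one copy leaves BMAL1 in PVN CRH neurons, presumably through incomplete recombination. The rhythm persists, and the clock wrongly appears dispensable.

Cross the two lines, backcross double heterozygotes to Bmal1(fl/fl), and intercross the Crh(Cre/+); Bmal1(fl/fl) offspring. A quarter of the pups will be knockouts, and the rest serve as controls. Genotype both Crh alleles, because detecting Cre does not count its copies. Address knock-in side effects with Crh(Cre/Cre); Bmal1(+/+) controls, and abandon homozygosity if these are abnormal.

The evidence is thin and results differ between laboratories, so co-stain CRH and BMAL1 at both Cre doses before expanding the colony. Knockouts should lose BMAL1 in CRH neurons while neighboring cells retain it.

After a week of habituation and a day of darkness, collect feces every four hours for three days in darkness. Divide each mouse's daily mean at circadian times 10–18 by its mean at 22–6, where 12 is subjective dusk. Expect this amplitude to roughly halve and peak times to scatter.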